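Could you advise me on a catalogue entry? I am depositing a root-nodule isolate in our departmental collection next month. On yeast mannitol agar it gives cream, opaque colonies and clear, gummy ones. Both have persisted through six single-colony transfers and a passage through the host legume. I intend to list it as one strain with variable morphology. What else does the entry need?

It needs evidence that you have only one organism. Two tightly associated bacteria can travel together through every transfer and share a nodule, so treat this as a suspected mixture.

Vortex a single colony for five minutes at top speed in buffer containing sodium deoxycholate. No dose is established, so compare dilute concentrations with plain buffer and choose one that spares both types. Dilution-plate, incubate for at least a week, and subculture several colonies of each kind. If they breed true and differ genetically, deposit two strains. Meanwhile, mark purity as unresolved.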